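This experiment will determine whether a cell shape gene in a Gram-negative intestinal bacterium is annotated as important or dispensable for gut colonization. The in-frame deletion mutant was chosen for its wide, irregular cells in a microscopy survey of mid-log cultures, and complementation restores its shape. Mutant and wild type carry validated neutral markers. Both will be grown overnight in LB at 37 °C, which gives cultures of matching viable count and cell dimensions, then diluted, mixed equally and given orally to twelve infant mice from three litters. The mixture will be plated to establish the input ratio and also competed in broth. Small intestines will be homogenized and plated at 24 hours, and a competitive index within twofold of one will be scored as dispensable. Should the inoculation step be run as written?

The competition has sound protection against the usual distortions. Validated markers remove a labeling cost, plating the input corrects unequal mixing, and the broth competition would expose a general growth defect. An in-frame deletion with successful complementation ties the shape change to the gene. Twelve mice from three litters should reveal a substantial disadvantage unless variation among animals is unusually large.

The matching cell dimensions after overnight growth are less reassuring. This mutant was selected because it is wide and irregular in mid-log culture. If it matches the wild type in stationary phase, its defect depends on growth state, and the mice will receive cells that are not displaying it. Dilution just before dosing will not bring it back, since remodeling the wall requires growth.

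Would the defect return in the intestine soon enough to be tested? It may reappear as the bacteria divide, so 24 hours could capture a disadvantage in later multiplication. But passage through the stomach, first exposure to bile and initial penetration of mucus may largely precede that growth. These steps help determine which cells establish themselves, and they are plausible places for width or envelope integrity to matter. A mutant that passes through them with normal shape and then multiplies adequately could give an index near one. The gene would be annotated as dispensable even though its misshapen cells had never faced those barriers, and neither the input plates nor the broth competition would reveal the omission.

Whether shape actually affects colonization remains unknown, but the overnight inoculum clearly weakens the meaning of a negative result. Growing cells may be more sensitive to stomach acid, yet both strains would be in the same phase, and the change costs only a few hours and no additional mice.

The inoculation step should be revised. Both strains should be subcultured to mid-log under the survey conditions and mixed at equal viable counts, with microscopy confirming the shape difference immediately before dosing.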